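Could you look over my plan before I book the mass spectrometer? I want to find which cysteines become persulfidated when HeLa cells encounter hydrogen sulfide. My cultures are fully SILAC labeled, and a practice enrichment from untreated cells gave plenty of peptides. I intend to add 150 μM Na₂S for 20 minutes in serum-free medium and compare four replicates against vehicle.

Pilot first, because such short sulfide exposure may raise almost no sites, however many peptides you identify. Compare vehicle, your planned treatment, and a polysulfide positive control (200 μM Na₂S₄, 30 minutes). Divide ratios by the median for non-cysteine input peptides. Expect polysulfide to lift most sites, and troubleshoot if it doesn't. If only Na₂S stays flat, try other doses and durations, or several hours of slow-releasing GYY4137. Experience varies between labs, with sulfide salts raising overall persulfidation in some cells after an hour or longer. Nobody has established why, so let your HeLa pilot decide.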